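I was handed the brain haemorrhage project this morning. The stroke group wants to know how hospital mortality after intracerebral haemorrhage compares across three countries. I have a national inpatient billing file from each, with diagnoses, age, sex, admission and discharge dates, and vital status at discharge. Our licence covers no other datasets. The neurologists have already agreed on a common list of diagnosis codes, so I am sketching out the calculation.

Ordinarily I would divide in-hospital deaths within 30 days, D, by inpatient cases, N, but that lets each country's billing rules choose my population. Someone who dies two hours after arrival could be an inpatient in one country and an outpatient in another. Whichever country records such deaths most completely would be penalized, despite our shared codes.

I will read the three sets of rules and tabulate deaths by length of stay, watching for a suspiciously small share on day zero.

If recording differs, I have no emergency records with which to restore the deaths. I must therefore remove same-day stays in all three countries, survivors included. That gives (D − D0)/(N − N0), where N0 counts stays with matching admission and discharge dates and D0 counts their deaths. I will show the country ratios before and after, standardized by age and sex, with transfer rules unchanged.

This will understate absolute mortality and discard deaths that may reflect early treatment. The evidence for it comes from heart attacks in one pair of countries, so my two sets of ratios must show whether it matters for haemorrhage.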